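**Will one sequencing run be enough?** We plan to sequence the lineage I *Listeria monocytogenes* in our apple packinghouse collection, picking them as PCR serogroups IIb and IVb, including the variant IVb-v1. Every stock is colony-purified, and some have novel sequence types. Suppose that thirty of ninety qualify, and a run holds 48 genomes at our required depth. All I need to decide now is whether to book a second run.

**Best answer**

Most people would worry about mixed stocks needing extra slots, but yours are already colony-purified.

You are, though, counting a group by its markers among unfamiliar genotypes, and that misleads when outsiders bear the same markers. In mice, two genes used to target brain microglia also catch lung macrophages. Your equivalent is lineage III, which can be common in packinghouses and can type as IIb because it carries ORF2819. A lineage prevalence figure would need a phylogeny for the unfamiliar types.

Your decision needs only an upper limit. Any lineage III among those thirty would make the true lineage I count smaller, and thirty already fits with eighteen slots spare. Pick by serogroup as planned and book one run.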